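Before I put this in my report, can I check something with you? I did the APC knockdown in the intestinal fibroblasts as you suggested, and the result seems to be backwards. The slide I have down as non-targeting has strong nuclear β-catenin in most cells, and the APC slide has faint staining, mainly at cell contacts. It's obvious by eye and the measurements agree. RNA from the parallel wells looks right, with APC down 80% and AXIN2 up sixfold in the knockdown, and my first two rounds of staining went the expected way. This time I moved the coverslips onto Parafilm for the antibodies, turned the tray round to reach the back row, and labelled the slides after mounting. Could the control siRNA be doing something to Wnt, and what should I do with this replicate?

The coverslips were most likely swapped when you turned the tray round. A control siRNA effect is very unlikely: it wouldn't explain the knockdown also losing its nuclear staining, and your RNA and two earlier rounds all point the expected way.

That isn't proof of which coverslip is which, though, so don't relabel them based on the result.

- Look for independent evidence of identity, such as a photo, a mark or other coverslips from the same tray that are also reversed. Correct the labels only if it's conclusive, and record the change.
- Otherwise, exclude this staining replicate and keep the images. The qPCR still stands, since those wells never went on the tray.
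- Stain spare coverslips from this transfection if you have them, or repeat it for your third replicate. Add untransfected cells, which would reveal any control siRNA effect if the reversal recurs.

In the report, present the two good rounds as n = 2 and add: "A third staining experiment was excluded because of a suspected sample mix-up during handling; it showed the opposite pattern, while qPCR from parallel wells showed the expected response."

Next time, write the conditions on the Parafilm, mark one corner of the tray and label the slides before mounting, moving one condition at a time.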